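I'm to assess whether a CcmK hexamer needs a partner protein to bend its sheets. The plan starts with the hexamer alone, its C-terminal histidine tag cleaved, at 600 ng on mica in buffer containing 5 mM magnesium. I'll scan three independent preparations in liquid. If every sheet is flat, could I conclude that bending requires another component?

I'd be inferring an inability to bend from a specimen held against a plane. A restraint can mask a weak tendency, and repeating the experiment just repeats the restraint.

The restraint here is adhesion to mica, which probably flattens untagged sheets deposited with magnesium at high loading. So no, I couldn't, and I might send us hunting for a partner that isn't needed.

Simply omitting magnesium may leave nothing bound. I need uncleaved protein, whose charged tag can moor the sheet with some slack. I'll deposit 50–100 ng in MES at pH 6.5 without divalent cations, wait up to an hour, and profile separate islands. Continued flatness would leave the question open. Dished patches that persist with a second linker would argue that the tethered hexamer can curve without a partner, at least on mica.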